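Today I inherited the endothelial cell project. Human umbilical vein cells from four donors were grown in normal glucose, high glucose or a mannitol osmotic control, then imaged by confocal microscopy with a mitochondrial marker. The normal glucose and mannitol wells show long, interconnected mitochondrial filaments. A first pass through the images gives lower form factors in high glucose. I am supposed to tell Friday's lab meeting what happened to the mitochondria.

My first question is what the controls look like, because that determines how I read perimeter²/(4π × area). Had they been dots scoring near 1, either budding or lengthening could have lifted the value, and I would have wanted sizes from electron micrographs before choosing a direction. But both control groups have interconnected filaments. Those have a lot of perimeter for their area, and chopping them into compact pieces brings the score down. I can take the decrease in its ordinary sense.

That leaves routine work. I will overlay masks on a blinded selection of images to make sure dim staining has not split intact filaments. Next I will calculate cell averages and combine them into one value per donor per condition. I will plot the paired differences between high glucose and each control, using mannitol to judge the contribution of osmolarity.

If the decrease holds across donors, Friday's slide will say that the network is more fragmented in high glucose. These still images leave open whether fission sped up or fusion slowed.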